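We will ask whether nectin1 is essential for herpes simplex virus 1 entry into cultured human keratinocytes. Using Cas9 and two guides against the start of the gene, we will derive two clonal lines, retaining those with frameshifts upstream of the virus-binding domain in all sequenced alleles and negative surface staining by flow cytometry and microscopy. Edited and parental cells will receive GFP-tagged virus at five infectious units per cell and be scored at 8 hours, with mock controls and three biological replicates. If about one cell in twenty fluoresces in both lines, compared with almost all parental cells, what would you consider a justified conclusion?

At five infectious units per cell, Poisson statistics predict about 99% infection, so the parental readout is saturated. Five percent positivity corresponds to about 0.05 successful infections per cell. The apparent twentyfold reduction is therefore roughly a hundredfold per infectious unit, assuming uniform susceptibility and a titre valid for these keratinocytes.

Residual nectin1 could explain the remaining infection, since entry may need less receptor than staining detects. However, contaminating parental cells would have to make up about 5% of both clones, which flow cytometry should reveal. Translation restarting beyond the frameshifts would generally lose the signal peptide, and functional rescue that escapes staining in both lines is unlikely.

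Timing could also distort the count. Entry takes roughly an hour and GFP expression several more, so eight hours leaves little time for progeny to infect neighbours and make them fluoresce. Slow entry could be undercounted, but that would only strengthen the evidence for another route.

The justified conclusion is that nectin1 is the dominant entry receptor in these keratinocytes but is not absolutely essential. An inefficient independent route remains, possibly through HVEM, although this experiment does not identify it. Because GFP reports entry plus gene expression, assigning the defect to entry also draws on nectin1's established receptor function.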